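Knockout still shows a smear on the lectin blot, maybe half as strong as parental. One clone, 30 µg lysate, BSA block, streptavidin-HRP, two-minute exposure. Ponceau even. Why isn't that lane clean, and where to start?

Most likely the lectin is binding something your knockout doesn't remove, either related glycans or serum glycoproteins carried into the lysate. Nonspecific binding from too much lectin comes next, then an incomplete knockout.

Start by running parental and knockout on three replicate strips. Probe one as usual, one with lectin preincubated for 30 minutes with its competing sugar (typically 0.2 M), and one with streptavidin-HRP alone. Endogenous biotinylated proteins give discrete bands near 75, 130 and 250 kDa, so they won't explain a whole smear.

If the smear survives the sugar, treat it as background. Load 10 µg, drop the lectin to 0.2 to 1 µg/mL, wash longer in TBST and use a carbohydrate-free blocker. Take shorter exposures too, since a saturated parental lane understates the difference.

If sugar removes it, the glycan is real. Wash the cells three times in PBS before lysis, or give them a day or two without serum if they tolerate it. PNGase F will show whether the remainder is on N-glycans. If your gene supplies the sugar precursor, even a complete knockout may leave some glycan through salvage or another route, so compare it with a knockout of the relevant transferase on the same blot. Then check whether a paralogue could make the same epitope, sequence the edit for wild-type or in-frame alleles, and test a second clone. Lectin flow cytometry is a useful fallback, as two peaks would reveal a mixed clone.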